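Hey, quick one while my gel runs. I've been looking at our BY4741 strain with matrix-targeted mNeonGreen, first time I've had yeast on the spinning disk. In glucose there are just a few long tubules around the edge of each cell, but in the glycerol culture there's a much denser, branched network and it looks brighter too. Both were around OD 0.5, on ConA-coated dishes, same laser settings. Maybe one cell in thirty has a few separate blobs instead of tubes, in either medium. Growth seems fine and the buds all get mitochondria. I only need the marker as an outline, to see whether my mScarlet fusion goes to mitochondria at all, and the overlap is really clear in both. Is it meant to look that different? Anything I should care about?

Yes, that's just how it should look. Glucose represses mitochondrial biogenesis, so you get a few tubules around the cortex. On glycerol the cells have to respire, and they build a much larger, more branched network. The extra brightness fits too, as there's more mitochondrial material and marker expression can shift with carbon source.

One cell in thirty with blobs is ordinary background, usually old, stressed or dying cells. With normal growth and buds inheriting mitochondria, I wouldn't chase it. If that fraction climbs during a session, make a fresh dish and turn the laser down, since starvation and light both fragment tubules.

Clear overlap in both media answers your question. If you haven't already, image cells carrying only the green marker with your usual two-channel settings, to confirm that nothing bleeds into red. For the figure, glucose is probably easier because the sparse tubules make the overlap obvious. Take a z-stack at about 0.3 µm steps, capturing both colours at each plane so the mitochondria don't move between channels.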